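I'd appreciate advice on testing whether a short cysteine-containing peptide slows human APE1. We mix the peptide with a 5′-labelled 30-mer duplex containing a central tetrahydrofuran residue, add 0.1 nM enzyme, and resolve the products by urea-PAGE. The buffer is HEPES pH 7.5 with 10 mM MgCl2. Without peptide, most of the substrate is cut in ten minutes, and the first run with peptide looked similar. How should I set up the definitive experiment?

Keep your present buffer and measure initial rates across a peptide titration.

Buffer choice can hide activity when a peptide is covalently joined to an abasic site as a thiazolidine. Those adducts call for a low-magnesium, pH 6.8 test and confirmation with a 3′ label. Your lesion is tetrahydrofuran, which has no aldehyde to react with cysteine. It remains an ordinary APE1 substrate, so neither extra step is needed.

1. Use 20 mM HEPES-NaOH pH 7.5, 10 mM MgCl2, 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA at 30°C.
2. Prepare several peptide concentrations and a solvent-only control, checking that the peptide stock does not shift the pH.
3. Sample early, while less than about a fifth of the DNA is cleaved. Dilute the enzyme if necessary, since a nearly finished reaction can conceal inhibition.
4. Calculate product divided by product plus substrate, subtract the enzyme-free background, and fit the slope against time.

Compare slopes across independent repeats. If they agree, report no detectable inhibition over the concentration range tested.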